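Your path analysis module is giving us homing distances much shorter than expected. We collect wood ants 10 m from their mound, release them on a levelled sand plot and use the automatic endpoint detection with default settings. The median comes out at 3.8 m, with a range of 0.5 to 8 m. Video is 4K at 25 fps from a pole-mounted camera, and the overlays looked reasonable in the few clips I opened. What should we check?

Check first whether the detected endpoints match where the ants really start searching, but 3.8 m may well be correct. Wood ants rely heavily on familiar views and trails, and on unfamiliar ground they often run only part of the home distance, or search almost at once. I wouldn't expect the full 10 m.

The quickest test is to plot about 15 complete tracks, including the five shortest, and have someone mark the start of sustained looping without seeing the automatic result. An overlay can follow the ant perfectly while the endpoint is misplaced. If ants carry on homeward past the detected point, the detector is probably firing on a pause, scan or brief detour. At 25 fps an ant moves only a millimetre or two per frame, so position jitter can also look like sharp turning. Try resampling to 5 cm steps and requiring straightness over a 1 m window to stay below about 0.6 for a further metre, using exported coordinates if necessary. Tune on those tracks, check on fresh ones, then keep the settings fixed.

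Next, see whether any endpoints coincide with the last tracked frame. An ant that leaves the picture, reaches the plot edge or is lost in shadow gives only a minimum distance. With 10 m across a 4K frame, a worker is about three pixels long, so dropouts are plausible. Rejoin broken tracks, and position releases to leave at least 12 m of filmed ground homeward, using a second camera or hand-placed markers if needed.

Then measure a tape in the image at the centre and edges. A constant error means the scale is wrong, while a varying one calls for lens and perspective correction.

If all that checks out, keep the result. Returning ants caught at the mound make a useful control: if they search near the release point while your 10 m ants head along the home bearing, the short runs are real partial homing.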